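Few colonies from a fungal cross seem to mean that few cells fused. But a colony appears only if the fused cell also multiplies. In some species, mutants unable to merge their nuclei fuse normally and still score badly, probably because the products arrest or die.

A quiet injury marker can be equally deceptive. Kidney cells on a chip can die without releasing more KIM-1, possibly because the compound under test hinders its shedding. In both assays, an event goes unrecorded unless a further step succeeds.

Exercise.

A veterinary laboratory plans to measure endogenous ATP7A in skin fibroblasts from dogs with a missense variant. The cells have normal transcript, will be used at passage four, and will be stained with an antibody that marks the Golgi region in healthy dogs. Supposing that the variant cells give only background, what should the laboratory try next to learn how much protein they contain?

Solution. Fusion and injury correspond here to possessing the protein, and outgrowth and shedding to collecting it in a small bright area. A variant that fails to collect could be written off as degraded. Fusion and death can be checked by microscopy, but here microscopy is the source of doubt, so the next test should disregard location.

In human fibroblasts, normal quantities of dispersed ATP7A can be invisible, and a blank with normal RNA suggests failed Golgi localisation before degradation. Dogs may be the same, which a Western blot should reveal. Load equal protein from variant and healthy cells, with an ATP7A-deficient control to identify the band. Normal intensity would indicate protein that fails to concentrate, and reduced intensity would justify investigating its stability.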